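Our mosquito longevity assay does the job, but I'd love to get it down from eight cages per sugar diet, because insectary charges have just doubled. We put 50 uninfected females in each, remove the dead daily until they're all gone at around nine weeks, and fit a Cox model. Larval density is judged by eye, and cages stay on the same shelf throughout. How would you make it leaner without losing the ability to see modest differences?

I'd aim for six cages per diet, after first reducing the variation between cages. Diet is applied to the whole cage, so that variation largely sets the smallest difference you can see.

Start by counting larvae, say 200 first instars per litre with a measured food ration, because crowding affects adult size and reserves. Mix pupae across trays and randomly allocate females that emerged within the same 24 hours. Then put one cage of each diet together on each shelf, and rotate positions within that block when you change the sugar. If you pay per cage and there's room, go up to about 70 females, with enough feeders to avoid competition.

You can also save on time. Stop on a fixed day when about 80% have usually died on the longest-lived diet, and censor the survivors, since the last few add little information for their rent. Truncate your old datasets at six and seven weeks to see whether the estimates hold. Keep the full run if late survival matters or the diets diverge late.

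Before cutting, fit those data with a Cox model that includes a random effect for cage (coxme in R), as ignoring cages overstates your precision. Use the cage variance to simulate power with five, six and eight cages for the smallest effect you care about. As a rough guide, if the between-cage standard deviation in log hazard falls from 0.20 to 0.15, six cages of 70 stopped at 80% mortality match eight of 50 followed to the end. If that takes seven weeks, you pay for 42 cage-weeks per diet instead of 72.

Run the six as two independent rearing batches of three, with every diet in both and batch in the model. If cage variation stays high, keep eight and take your savings from stopping earlier and testing several diets against one shared control.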